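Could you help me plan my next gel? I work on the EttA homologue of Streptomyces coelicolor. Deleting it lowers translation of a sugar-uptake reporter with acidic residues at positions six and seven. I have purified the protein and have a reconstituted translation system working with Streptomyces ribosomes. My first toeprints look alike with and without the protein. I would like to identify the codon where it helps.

The most useful addition is a version of your factor that binds ribosomes and cannot let go. Your matching lanes leave the question open, because ribosomes destabilised by an acidic peptide probably detach before reverse transcriptase reaches them.

1. Align your protein with E. coli EttA and replace both catalytic Walker B glutamates with glutamines. In E. coli, this EQ2 mutant occupies empty E sites and cannot hydrolyse ATP to depart.
2. Purify it alongside the active protein. Keep expression repressed until induction, since it is likely to arrest growth.
3. Make a second template with the two acidic residues converted to asparagine or glutamine.
4. Translate each template with buffer, 5 µM active protein or 5 µM EQ2. These six reactions are the heart of the experiment.
5. For each template, add a retapamulin or thiostrepton reaction to mark initiation, a ribosome-free control and a sequencing ladder. Extend the primer as before.
6. Expect a start-codon band with EQ2. Enough ribosomes can usually escape to be captured downstream, but reduce the dose if that band is all you see.
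7. Count an internal band as motif-specific only when it vanishes from the neutralised template given the same treatment. EQ2 inhibits translation, so a new band alone is insufficient.
8. Interpret the bands that pass. One seen with EQ2 but not buffer suggests a captured unstable complex, and a weaker counterpart with active protein is compatible with rescue. One seen in buffer and cleared by active protein indicates a rescued stable stall.
9. Place the P site about 15–16 nucleotides upstream, then mutate that codon and its neighbours individually in your reporter.

The supporting evidence is qualitative and limited to one factor on a few templates, so that reporter check is important for validating the approach with your homologue. To claim drop-off, you would also need a separate assay, such as detecting released peptidyl-tRNA.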